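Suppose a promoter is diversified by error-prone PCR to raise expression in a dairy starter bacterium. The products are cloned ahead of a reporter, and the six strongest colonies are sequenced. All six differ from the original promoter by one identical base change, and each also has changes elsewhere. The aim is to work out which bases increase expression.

Each clone inherits its ancestor's sequence plus new errors. If construction happens to favor a rare template variant, its varied descendants make up a fraction f of the library, possibly most of it. Screening leaves a neutral variant's expected share unchanged, so six winners all inherit it with probability f^6, about 74% when f = 0.95. Unanimity thus indicates benefit only when f^6 is small. Because f is set during construction, the template cannot reveal it. Sequence about four random, unscreened colonies, estimate f roughly as the fraction carrying the change, and treat changes found there as probable background.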